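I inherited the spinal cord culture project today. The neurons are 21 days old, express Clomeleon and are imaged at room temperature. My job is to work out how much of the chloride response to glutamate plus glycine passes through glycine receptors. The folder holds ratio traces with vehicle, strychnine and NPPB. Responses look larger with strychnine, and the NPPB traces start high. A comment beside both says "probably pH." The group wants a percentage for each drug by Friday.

Ordinarily I would subtract the blocked response from the control and call the difference that pathway's share. That assumes voltage is unchanged. Strychnine can remove a shunt, letting glutamate depolarize further and pull more chloride through other routes. NPPB can depolarize resting cells. Since passive chloride approaches [Cl]out × 10^(Vm/59), with Vm in millivolts, an extra 10 mV lifts that level by roughly half. Both odd results could be chloride.

I will collect baselines in tetrodotoxin and vehicle, let each drug settle, and measure peaks from the new baseline, keeping baseline shift and recovery as separate scores.

Two additions matter most. I will repeat the treatments with gluconate replacing all but about 8 mM bath chloride. If the increases vanish, influx is likely. If they survive, I will suspect pH or optics. A pH indicator will cover changes caused by the substitution.

I also need current clamp with drug, agonists and both together. If the voltages differ, my percentages cannot represent pathway shares. Depolarization is not a proven cause of NPPB's baseline effect, so I will try imaging at fixed voltage.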